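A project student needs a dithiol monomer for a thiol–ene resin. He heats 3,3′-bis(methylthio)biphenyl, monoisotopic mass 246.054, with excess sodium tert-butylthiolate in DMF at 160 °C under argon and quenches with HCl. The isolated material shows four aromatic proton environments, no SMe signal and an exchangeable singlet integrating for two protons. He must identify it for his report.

Assign the product as biphenyl-3,3′-dithiol and characterize it in the normal way.

Question 1. When would this treatment put the number of sulfurs in doubt, and does that apply here?

The concern arises with methylthio groups at the 2 and 2′ positions of a biaryl. Hot thiolate can then expel one sulfur and leave the other bridging the rings as a dibenzothiophene. This student's groups are at 3 and 3′. Neither sulfur adjoins the biaryl bond, so there is no reason to predict that closure.

Question 2. How do his observations support the dithiol?

Loss of the SMe signal shows that both methyl groups are gone. Four aromatic environments fit two equivalent meta-substituted rings, and the exchangeable singlet accounts for two SH groups. Oxidation to disulfides would reduce that integral.

Question 3. What remains before he makes the resin?

He should check purity and record the customary accurate mass, expecting a neutral value of about 218.02 after subtracting 28.031. He should then keep the monomer under inert gas, since aromatic thiols oxidize in air.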